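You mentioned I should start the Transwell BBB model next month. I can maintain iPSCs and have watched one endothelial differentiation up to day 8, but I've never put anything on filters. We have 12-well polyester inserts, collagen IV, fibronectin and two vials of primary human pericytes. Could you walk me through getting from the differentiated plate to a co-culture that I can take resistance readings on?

Put the endothelium on the inserts and the pericytes in the wells below, which is the easiest arrangement to learn. Thaw one pericyte vial a week ahead, expand it and freeze spares. On day 7, seed about 50,000 per well in a separate plate. Coat the inserts overnight at 37°C with 400 µg/mL collagen IV and 100 µg/mL fibronectin, about 250 µL each.

On day 8, treat the endothelium with Accutase until it releases as single cells, usually 20 to 45 minutes. Spin, count and resuspend in your day 6 endothelial medium, including bFGF and retinoic acid. Add 10 µM Y-27632, which helps even fresh cells attach and spread. Without it, resistance can be low, and pericytes may seem to induce a barrier when they are only relieving plating stress. Remove the coating and seed about a million cells per 1.12 cm² insert in 0.5 mL, over cell-free wells holding 1.5 mL of the same medium. Seed enough for triplicates with and without pericytes, and keep a coated blank.

After 24 hours, switch inserts and all wells to endothelial medium without bFGF, retinoic acid or Y-27632, pipetting by hand without touching the membrane. Only then move the co-culture inserts over the pericytes, sparing them the inhibitor. Read resistance daily before feeding, at consistent temperature and electrode position. Subtract the blank and multiply by 1.12. Expect a peak around 48 hours, typically above 1,000 Ω·cm².

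Do a practice run without pericytes first, so that you can sort out seeding before using them. Growing them on the membrane's underside is worth trying later if you need closer proximity.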